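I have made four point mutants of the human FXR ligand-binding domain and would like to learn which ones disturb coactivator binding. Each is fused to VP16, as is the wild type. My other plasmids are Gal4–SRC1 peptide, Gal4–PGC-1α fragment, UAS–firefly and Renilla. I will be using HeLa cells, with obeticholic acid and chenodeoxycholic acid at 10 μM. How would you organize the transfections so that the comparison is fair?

The usual first attempt combines the two fusions with the reporters and goes straight to the mutants. That can leave you with almost no wild-type response to lose. Unless RXR is cotransfected, HeLa cells may show no PGC-1α recruitment even with obeticholic acid, and no SRC1 recruitment with chenodeoxycholic acid. Gal4 replaces RXR's role on DNA, but dimerization is also linked to ligand and coactivator binding. A shortage of endogenous RXR is the likely, though unproven, explanation.

Begin with the wild type alone. Give each well of a 96-well plate 5 ng VP16–FXR, 5 ng Gal4–coactivator, 50 ng firefly reporter and, unless the Gal4 backbone encodes it, 1 ng Renilla. Add RXRα carrying neither fusion domain at, say, 0, 2.5, 5 and 10 ng, topping up with empty vector. The range matters because the customary 5 ng comes from transactivation assays. The zero matters because the evidence is narrow and your constructs may manage without it.

One day later, apply vehicle or either bile acid to both coactivator sets. These unconjugated ligands should need no transporter. Measure luminescence 24 hours afterward, and express firefly/Renilla relative to the vehicle wells of the same transfection mix. Watch for baseline shifts as RXR increases. If obeticholic acid does nothing, troubleshoot RXR first.

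Next, settle on the lowest RXR dose that responds clearly across repeats, and use it for the wild type and every mutant. Include wells containing RXR and empty VP16 to confirm that the signal depends on FXR.

Run every mutant against both coactivators, since one can lose SRC1 and keep PGC-1α. For any mutant that loses signal, pair its VP16 fusion with Gal4–RXR in a separate assay to see whether dimerization has failed. When you write up, state that recruitment was measured with RXR present, as RXR may contribute its own coactivator contacts.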